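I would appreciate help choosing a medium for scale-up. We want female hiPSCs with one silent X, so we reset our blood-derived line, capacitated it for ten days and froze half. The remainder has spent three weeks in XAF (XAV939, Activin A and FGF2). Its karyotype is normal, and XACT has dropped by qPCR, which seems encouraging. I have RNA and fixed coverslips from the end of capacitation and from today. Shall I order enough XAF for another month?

Calling this culture stable because XACT fell could mean approving cells that are losing X inactivation. Bulk XACT can decline during erosion, and a karyotype says nothing about silencing. Continued Wnt inhibition offers no assurance either, as another month in XAF may leave you without any XIST.

Order E8 and restart from your frozen half, since changing medium will not repair cells that have already eroded. Feed daily on Geltrex at 5% oxygen. XIST generally holds up better this way, although the protection is temporary, so collect cells as soon as you have enough.

Meanwhile, measure XIST in both RNA samples, and stain both sets of coverslips for H3K27me3 alongside XIST and XACT RNA-FISH. Count a nucleus as eroded when it has neither an XIST cloud nor an H3K27me3 domain and shows biallelic XACT. Accept nuclei with overlapping domains even if XACT is biallelic, which happens after recent inactivation.

Score the new culture at three weeks and harvest. E8's advantage is not established across lines, so keep one thawed well in XAF for comparison.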